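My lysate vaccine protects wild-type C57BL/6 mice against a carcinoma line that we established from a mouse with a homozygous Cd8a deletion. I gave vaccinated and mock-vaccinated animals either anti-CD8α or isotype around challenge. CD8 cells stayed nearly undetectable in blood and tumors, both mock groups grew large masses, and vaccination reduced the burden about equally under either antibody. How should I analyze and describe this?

Unchanged protection can mislead when the tumor carries the antibody's target, because direct killing can conceal lost immunity. Your line has no functional Cd8a gene, so it cannot make that target, and the ordinary interpretation applies.

For each antibody, calculate protection as mean log burden in mock mice minus that in vaccinated mice. Subtract protection under depletion from protection under isotype, and give a confidence interval. If that interval excludes a meaningful loss, report that CD8 cells were not required for protection during challenge under these conditions.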